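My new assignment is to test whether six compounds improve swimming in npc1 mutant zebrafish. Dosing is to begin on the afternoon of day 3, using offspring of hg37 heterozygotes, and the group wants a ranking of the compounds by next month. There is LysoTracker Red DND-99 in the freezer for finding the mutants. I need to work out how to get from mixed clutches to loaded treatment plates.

The ranking depends on what goes into the wells. If a treatment happens to get extra healthy siblings, their swimming could pass for rescue. Unsorted fish would be only about a quarter mutant, and picking the brightest right after staining is a poor fix, since mutants have only a slight edge at that point.

What I need is time out of the dye. After 2 hours, mutants still have strongly red olfactory placodes and siblings don't, so almost everything I pick will be mutant.

That sets my timetable. I'll rinse twice at 9:00, then stain at 1:1000 in egg water for an hour in the dark. Three rinses follow, and the fish sit in clean egg water until noon. Then I'll score them under the fluorescence stereomicroscope, using 0.16 mg/ml tricaine and 3% methylcellulose.

I don't know how many mutants the sort misses, so I'll set up spare crosses. On the day, I'll randomize the larvae with bright placodes across the six compounds and vehicle, and dose once they have recovered.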